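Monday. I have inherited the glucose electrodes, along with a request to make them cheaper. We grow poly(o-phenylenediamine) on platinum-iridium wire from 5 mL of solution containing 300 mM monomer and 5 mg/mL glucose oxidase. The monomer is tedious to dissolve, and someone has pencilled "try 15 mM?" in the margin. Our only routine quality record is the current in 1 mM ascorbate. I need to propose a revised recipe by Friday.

I should keep the monomer at 300 mM and make the saving by taking the enzyme down to 1 mg/mL. With concentrated monomer, that fivefold cut should leave sensitivity about where it is.

The pencilled idea tempts me, since more enzyme per monomer sounds like a richer film. But that ratio does not predict loading. So large a dilution could leave little active enzyme and cost me over nine tenths of the signal. The film would still seal, so our quality record would look perfectly normal.

I therefore need glucose calibrations, taken toward saturation on several wires per recipe. I will fit current density to J = Jmax/(1 + KM/[glucose]) and estimate sensitivity as Jmax/KM. A low Jmax would point to scarce active enzyme. The deciding number will be ascorbate current divided by glucose current at 1 mM each, and lower is better.

Laboratories disagree about the monomer effect, and no minimum adequate concentration is established. If we still want to dilute, I will go in steps, with 300 mM controls alongside.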